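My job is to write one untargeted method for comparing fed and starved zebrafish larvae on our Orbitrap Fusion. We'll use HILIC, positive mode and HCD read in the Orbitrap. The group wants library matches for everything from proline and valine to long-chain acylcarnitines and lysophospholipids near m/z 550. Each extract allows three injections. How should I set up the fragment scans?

The fragments I want run from m/z 70 to around 500, a sevenfold spread. An instrument that collects a broad spread at once may favour only part of it, so reaching for one extreme can cost the other.

My instinct is to start at 50, to catch proline's 70 and valine's 72. But that could weaken large fragments from everything above about 250, leaving the identified starvation response biased toward small molecules.

That figure comes from a Fusion peculiarity: detection can fall off past roughly five times the first mass, probably because transmission does. Since it doesn't show up in every lab, I'll verify it with valine, glutathione and a lysophospholipid, each acquired from 50, 70, 85 and 100 at constant energy and fill settings. Heavy ions that gain absolute intensity were being lost to the range.

My provisional start is 85, good to about 425, or 100 if the lipids need it. Either excludes 70, 72 and 84, so I'll validate a second injection from 50 for precursors under 250.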